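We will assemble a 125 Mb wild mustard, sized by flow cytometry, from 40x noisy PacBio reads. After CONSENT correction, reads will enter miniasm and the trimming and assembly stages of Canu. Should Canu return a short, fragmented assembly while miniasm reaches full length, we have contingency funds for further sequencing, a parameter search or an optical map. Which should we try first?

Review: Too little coverage is the natural suspect, but a full-length miniasm assembly would show that the reads cover the genome.

All three contingencies leave untouched the point where a borrowed step replaces a native one. If downstream stages are suited to their own preprocessing, a substitute can starve them of usable input, and effort spent elsewhere leaves the mismatch in place.

The outcome you describe is just what to expect when CONSENT replaces Canu's correction at this scale. Around a third of the assembly can disappear, and only about a quarter of the genome may remain in contigs over 50 kb. Residual errors probably fall foul of Canu's filters, but loosening those is an untested cure. You could exhaust the funds on a problem created by the workflow.

The first contingency should be to rerun Canu from raw reads, before any tuning. Better still, make that the primary plan. Look for a total near 125 Mb, nearly all in contigs over 50 kb. Then compare it for contiguity and base accuracy with two miniasm assemblies, your corrected one and one built from raw reads and polished, since correcting first can cost miniasm contiguity too.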